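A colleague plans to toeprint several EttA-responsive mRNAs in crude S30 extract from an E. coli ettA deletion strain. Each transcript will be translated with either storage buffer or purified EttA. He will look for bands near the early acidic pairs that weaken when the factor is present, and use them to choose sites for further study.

This comparison risks discarding real sites. In purified reactions, a responsive motif can be blank under both conditions yet visible with ATPase-deficient EttA-EQ2. Trapping at the motif has yet to be demonstrated in extract, so he should try aceB first, adding a 5 µM EQ2 lane. Since EQ2 also catches initiating ribosomes, he should mark the start with retapamulin, repeat every treatment with both acidic residues neutralised, and count only bands that disappear. If aceB shows its site, he should proceed in S30. If not, he should map with purified components.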